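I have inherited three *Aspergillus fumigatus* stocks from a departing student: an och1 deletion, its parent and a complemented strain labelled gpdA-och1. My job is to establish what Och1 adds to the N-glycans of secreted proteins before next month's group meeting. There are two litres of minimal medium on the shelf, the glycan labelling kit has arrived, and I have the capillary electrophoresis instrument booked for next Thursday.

I can only see a loss if the parent makes the product. In minimal medium it makes no detectable Och1-dependent glycans, so that bottle alone would mislead me. I'll grow all three strains in Sabouraud broth as well, for three days at 37 °C, using one batch and processing uninoculated broth for background. I'm looking for parental peaks, especially beyond Man9, that are missing from mutant and blank and return with complementation. If only the constitutive *gpdA* strain has extra peaks, the enzyme works and I probably need another medium to induce it.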